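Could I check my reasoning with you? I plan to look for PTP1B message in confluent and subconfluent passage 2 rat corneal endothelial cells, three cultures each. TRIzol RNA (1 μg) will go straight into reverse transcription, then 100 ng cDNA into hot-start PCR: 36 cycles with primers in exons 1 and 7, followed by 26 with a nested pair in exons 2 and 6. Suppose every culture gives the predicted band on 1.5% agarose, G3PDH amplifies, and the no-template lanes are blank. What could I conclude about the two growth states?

The obvious reading is that both confluent and subconfluent cultures contain PTP1B message. What could undo that? My first thought is genomic DNA, since TRIzol preparations often carry some and you have no DNase step. But your outer primers span six introns and the inner pair spans four. The gene would give a far larger product, if it amplified at all, so a band of the predicted size points to spliced message. Needing two primer pairs to match also makes an unrelated product unlikely.

Then there is amplicon carryover, which nested PCR invites. It would have to reach all six samples while sparing the no-template reactions, and that is unlikely if those went through both rounds alongside them.

Could the bands say anything about amount? After 36 cycles and another 26, the reactions will almost certainly have plateaued, so cultures differing a hundredfold in starting message could look alike. G3PDH shows that the samples contain amplifiable template, but it cannot calibrate a saturated reaction. Comparing levels would take RT-qPCR, and protein or activity would need their own assays.

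You are asking whether the message is there, though, and saturation does not undermine that. The straightforward reading holds: PTP1B mRNA is detectable in all three cultures of each growth state, with its relative abundance left open.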